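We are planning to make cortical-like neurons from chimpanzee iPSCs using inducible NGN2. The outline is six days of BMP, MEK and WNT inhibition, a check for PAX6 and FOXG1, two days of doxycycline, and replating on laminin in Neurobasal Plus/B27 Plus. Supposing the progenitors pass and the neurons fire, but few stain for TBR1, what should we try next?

Look at what happens between the test that passes and the test that fails. In that interval, barely specified cells enter a complex new medium. An assigned fate can stay open to revision for a while, so a later signal may undo an earlier step that worked perfectly well.

In human NGN2 neurons, immediate exposure to Plus does this: TBR1 falls and posterior genes rise, although spiking continues. Retinoids in the supplement may be responsible. For chimpanzee cells this is only a suspicion, but if it holds, you could spend months strengthening the inhibitors, or mistake a medium effect for a species difference.

I would next try delaying Plus. Leave your six days of patterning before induction as they are, and split one batch three ways at replating. Give one set Plus immediately. Give the second standard Neurobasal with B27 lacking vitamin A for seven days, then Plus. Keep the third retinoid-free throughout. Measure FOXG1, TBR1 and HOXA1 two weeks after replating. If early exposure is to blame, only the first set should show high HOXA1 with reduced TBR1, and you should adopt the week's delay.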